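Dear student,

A virologist would naturally assume that once non-replicating HIV particles are permeable enough to make DNA, they must need their core stabiliser added back. Yet gently opened particles can manage without it, possibly because remaining membrane props up the core.

Similarly, a lamin that assembles badly can still sit at the edge of the nucleus, looking healthy, because its lipid anchor tethers it there. In each case, a spare support can disguise the absence of the one being tested.

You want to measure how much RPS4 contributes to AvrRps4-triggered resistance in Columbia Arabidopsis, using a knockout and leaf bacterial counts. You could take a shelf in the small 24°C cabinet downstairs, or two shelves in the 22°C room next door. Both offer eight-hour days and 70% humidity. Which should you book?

Your counts also lump all supports together, so any survivor will make the missing one seem minor. Here the counterpart of membrane or anchor is backup resistance, partly from SNC1, and it could make RPS4 look dispensable.

Book the cabinet. This backup happens to fail with less warming than RPS4 does, so the knockout can match wild type at 22°C yet be fully susceptible at 24°C. Experience differs among labs, so check with a small tray next door too. Record leaf-height temperature, give both genotypes effector and empty-vector bacteria, and confirm that wild type remains protected at 24°C.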